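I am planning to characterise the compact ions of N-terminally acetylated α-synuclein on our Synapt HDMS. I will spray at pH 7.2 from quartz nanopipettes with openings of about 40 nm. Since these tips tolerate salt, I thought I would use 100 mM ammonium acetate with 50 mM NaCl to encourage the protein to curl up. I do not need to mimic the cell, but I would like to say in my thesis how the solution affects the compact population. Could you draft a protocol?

Leave out the NaCl, because it can almost eliminate the ions you want. This disordered protein has oppositely charged ends, and salt shifts its ions towards higher charge and larger collision cross section (CCS). With NaCl, that direction reflects expansion in solution and is not set by sodium adducts. Salt probably screens the attraction between the ends.

1. Exchange the protein into 20 mM ammonium acetate at pH 7.2. Ammonium acetate itself can increase CCS, so expect a mean about a tenth lower than at 100 mM. Some extended ions will remain, and this buffer is far from physiological.

2. Begin with 1.0 kV on the capillary, a 30 °C source, 18 V on the cone and 5 V in the trap. These are workable gentle settings on your instrument.

3. Because your thesis will state the direction of the change, prepare 20 mM ammonium acetate, 100 mM, and 100 mM plus 25 mM NaCl in triplicate. Match pH, protein concentration, emitters and settings.

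4. Weight each charge state's normalised CCS distribution by its intensity and add them all together. Following a single charge state would hide the movement of signal to higher charge.

5. Measure the compact fraction using one cutoff throughout. Also record the absolute intensity of the compact precursor, including its adduct peaks, so that signal spread across adducts is not counted as lost.

6. If you need a lower mean CCS, try 20 mM Tris-HCl, which gives roughly another tenth. Whether it compacts the chain or only lowers its charge is unknown.

7. Confirm by diffusion NMR or small-angle X-ray scattering before claiming a change in solution for your samples. Salt may also alter charging or suppress low-charge signals, so CCS may not track the size of the expansion.

Collect your main data in 20 mM ammonium acetate without NaCl, unless a saltier sample gives you more compact ions.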